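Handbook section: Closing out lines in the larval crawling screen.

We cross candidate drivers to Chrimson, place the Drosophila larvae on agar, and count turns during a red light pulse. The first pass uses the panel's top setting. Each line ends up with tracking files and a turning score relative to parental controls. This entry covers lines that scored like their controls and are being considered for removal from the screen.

Discarding these lines immediately risks losing neurons that influence turning, because brighter stimulation can erase or invert a phenotype.

1. Rescreen at 1, 5, 20 and 100 percent, since the top setting cannot predict the others.
2. Include parental controls at every setting, because illumination itself can affect behavior.
3. Compute line minus control per setting, correct for multiple testing, and assess the genotype-by-dose interaction. One significant setting does not prove that settings differ.
4. Reproduce hits in new larvae and record every setting. Evidence for hidden effects is scant, so each line needs its own check.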